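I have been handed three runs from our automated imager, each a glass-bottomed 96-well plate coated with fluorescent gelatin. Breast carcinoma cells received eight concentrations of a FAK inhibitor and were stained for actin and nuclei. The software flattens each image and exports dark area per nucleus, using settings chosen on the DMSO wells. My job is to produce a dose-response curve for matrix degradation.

FAK regulates adhesion, so the DMSO wells cannot tell me whether the coating survived treatment. If dosed cells tear it, the software will call the bare glass digestion, and my curve could flatten or turn upward.

I need the unflattened images beside actin at every concentration. With well identities hidden, I will mark sharp gaps bordered by bright, wrinkled gelatin as suspected tears and keep rimless spots as digestion. Filtering by size would also discard merged digestion. Tears and folds must come out of both the background calculation and the degradation mask. Then I can apply one threshold and divide by nuclei from the retained regions.

Beside the curve, I will plot torn area, excluded cell fraction and the percentage of cells with puncta over digested spots. Masking could remove the best responders, so I will fit each run with and without it. Any dose I cannot classify gets reported as unquantifiable.

These visual rules are unvalidated, so I will request wells with GM6001, where blocking metalloproteases should suppress digestion and spare tears. If nothing is folded or torn anywhere, the standard export will do.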